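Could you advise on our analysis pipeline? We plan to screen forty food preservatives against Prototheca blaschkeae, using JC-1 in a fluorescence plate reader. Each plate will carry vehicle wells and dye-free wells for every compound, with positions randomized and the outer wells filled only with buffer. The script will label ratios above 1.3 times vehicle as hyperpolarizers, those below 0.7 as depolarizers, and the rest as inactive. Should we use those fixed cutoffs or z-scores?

Edge effects are the usual complaint about such screens, but your buffer border and randomized layout address them.

Both scoring schemes, though, attach biological names to the two ends of a scale that has no known reference on it. Statistics can tell you that a signal has moved. What the movement means depends on how the reporter behaves in those particular cells, and may differ from its behaviour where it was developed. Your script could therefore file depolarizing preservatives as hyperpolarizers under either scheme, and send the follow-up work after the wrong mechanism.

In P. wickerhamii measured by flow cytometry, CCCP can increase the JC-1 ratio although it should abolish the potential. Support for this is limited and its cause is unknown. With another species and instrument, it is grounds for a check and no more.

Before choosing thresholds, add several CCCP concentrations to every plate, stained exactly like the other wells. Have the script subtract background, divide each ratio by vehicle, and evaluate CCCP first. If it is clearly below 1, set cutoffs from the scatter of your controls and keep the labels provisional until a second, uncoupler-validated probe agrees. If it is near or above 1, output only "ratio increased", "ratio decreased" or "ratio unchanged". Don't swap the labels or call unchanged wells uninjured, and list increases as possible mitochondrial perturbations of undetermined sign.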